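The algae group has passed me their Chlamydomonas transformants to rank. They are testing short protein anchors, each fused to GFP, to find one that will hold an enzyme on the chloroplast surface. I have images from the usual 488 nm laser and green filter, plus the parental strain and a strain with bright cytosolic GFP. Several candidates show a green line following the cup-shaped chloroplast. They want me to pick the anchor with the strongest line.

What would I actually be ranking? The chloroplast can contribute green light along its own boundary, however far away chlorophyll's main emission lies. Sorting by brightness could therefore reward the culture with the most autofluorescence and send the group off with a useless anchor.

I need to separate the emitters first. Our confocal has no lifetime module, but it does have a spectral detector. I'll record a chloroplast reference spectrum from the parent and a GFP reference from the cytosol of the bright strain. Then I'll acquire the candidates under the same conditions, unmix each image, and measure only the GFP component along the boundary. Fresh parental images should unmix to essentially no GFP, while the cytosolic strain should stay bright.

Evidence for false outlines is sparse and comes from leaf cells, so I can't guess their strength in this alga. The parent will show me. Only candidates that keep a GFP line go on to markers or immunogold, to check that it belongs to the envelope rather than the adjacent cytosol.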